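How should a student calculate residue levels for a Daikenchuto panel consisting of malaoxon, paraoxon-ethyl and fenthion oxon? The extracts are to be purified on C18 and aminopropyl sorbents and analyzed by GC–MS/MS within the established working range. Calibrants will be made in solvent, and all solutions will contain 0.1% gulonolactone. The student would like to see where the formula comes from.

Net peak area is proportional to concentration, so calibrants give a slope k and an extract's concentration is area/k. Multiplying by final volume V and dividing by the sample mass m it represents gives residue = area × V/(km).

This requires adequate recovery against the calibrants. Paraoxon-methyl and fenchlorphos oxon break that requirement under these conditions, reading roughly 50% low. Neither is on this panel. Malaoxon, paraoxon-ethyl and fenthion oxon recover within 70–120% across the working range, so apply the formula with the solvent slope and no correction.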